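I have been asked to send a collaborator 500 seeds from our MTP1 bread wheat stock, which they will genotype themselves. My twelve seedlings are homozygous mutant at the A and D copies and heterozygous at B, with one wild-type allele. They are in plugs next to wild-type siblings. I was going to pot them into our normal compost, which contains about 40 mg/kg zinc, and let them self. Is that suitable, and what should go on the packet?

A hasty verdict based on the gene name would wrongly rule out your compost. Zinc toxicity causes sterility there when wheat has no functional MTP1 at all. In those plants both anthers and carpels can fail, and even soil with half the zinc gives no selfed seed. Their fertility returns when seedling roots are washed clean and the plants are raised in sand and perlite with about 0.005 µM zinc.

Your seedlings each carry a wild-type B allele, which is enough to keep them fertile in compost. Go ahead as you intended.

1. Label each plant against its genotype record and pot it, plug intact, into your normal mix.
2. Water, feed and light the plants as you would any wheat, keeping the wild types on the same bench.
3. Bag the ears before anthesis to exclude stray pollen.
4. Check grain filling a couple of weeks after flowering, as in any multiplication.
5. Harvest when fully ripe, and dry and thresh each plant separately.
6. Test germination on a small sample, count out the shipment, and store a reserve somewhere cool and dry.
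7. Write the cultivar, parental genotype and harvest date on the packet, and state that the seed is selfed and segregating at the B copy.

Include a note about what your collaborator can expect from the seed. Triple knockouts may make up only a few percent of it, well below the Mendelian quarter, so they should screen at least 30 seeds for each one they need. That estimate comes from a single cultivar, and their own genotype counts will show whether it holds for your stock. They should genotype early, because any complete knockouts wanted for grain will need zinc restriction from the seedling stage. Progeny that keep a working allele can be grown just like your present plants.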